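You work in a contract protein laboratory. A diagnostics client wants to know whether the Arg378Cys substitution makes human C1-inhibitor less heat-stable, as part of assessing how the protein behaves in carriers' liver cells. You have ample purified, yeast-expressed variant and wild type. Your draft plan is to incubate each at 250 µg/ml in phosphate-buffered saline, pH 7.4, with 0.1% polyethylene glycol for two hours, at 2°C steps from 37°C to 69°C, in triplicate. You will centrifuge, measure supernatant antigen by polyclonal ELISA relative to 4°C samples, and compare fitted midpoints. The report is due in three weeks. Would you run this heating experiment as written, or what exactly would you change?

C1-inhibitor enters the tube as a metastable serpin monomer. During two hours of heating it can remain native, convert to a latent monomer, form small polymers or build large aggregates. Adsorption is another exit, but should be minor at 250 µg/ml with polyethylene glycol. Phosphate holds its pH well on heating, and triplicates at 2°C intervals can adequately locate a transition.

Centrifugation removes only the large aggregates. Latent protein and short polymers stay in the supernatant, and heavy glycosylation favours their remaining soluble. None of this establishes that the protein divides among those fates in saline as it would in a liver cell. The readout is workable, since multimerisation tends to mask epitopes and lower the ELISA signal even without pelleting, although some soluble forms may still be counted. The larger question is whether the tube allows the relevant difference to appear.

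The endoplasmic reticulum is packed with macromolecules, whereas 0.1% polyethylene glycol excludes almost no volume. Crowding favours association and can alter unfolding routes, both of which matter for a protein that polymerises. A substitution could therefore cost little in dilute buffer and much more when space is scarce. Matching curves would then reassure the client wrongly. Principles cannot say whether Arg378Cys is such a substitution or how large the gap would be, but ample material makes the direct comparison easy.

Run the heating series for both proteins with and without 30% Ficoll, normalising to 4°C samples in the same medium, since dilute buffer may conceal a defect. Dilute cooled samples equally before centrifuging, and examine near-midpoint samples on native gels for soluble polymers.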